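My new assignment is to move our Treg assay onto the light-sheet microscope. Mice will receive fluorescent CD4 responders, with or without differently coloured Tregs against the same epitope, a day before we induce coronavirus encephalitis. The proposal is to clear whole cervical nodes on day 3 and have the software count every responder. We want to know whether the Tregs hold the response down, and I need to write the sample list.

Even a perfect count of that node will point the wrong way. In this model the Tregs really do raise node responder numbers on day 3, while lowering them in spleen and brain, probably by keeping divided cells from leaving. Changing the instrument won't alter that. The node comparison also flips to a deficit on day 4 and back to an excess on day 5.

So I need both groups on each of those days. I can image the nodes from one side, counting only the responder colour, and dissociate those from the other side for flow cytometry. I'll add a division dye to the responders and read it in the node suspensions and spleens. Counting beads will give me absolute numbers for spleen and brain, though I expect little in the brain before day 5.

I'll take fewer, less-divided responders in node and spleen as support for suppression that day, and interpret every crowded node beside its own spleen and brain. The sample list will specify three tissues on days 3, 4 and 5.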